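When you compare plants using the JIP test of chlorophyll fluorescence, differences in flux per reaction centre are usually read as differences in energy handling. But between growth light levels, those differences can lose significance or reverse once you correct for connectivity, the sharing of excitation between photosystem II (PSII) units. The standard equations assume no sharing. Low-light plants can have lower fluxes before correction, yet afterwards show higher trapping and no significant difference in dissipation or electron transport.

Connectivity is estimated from the curvature of the early fluorescence rise. In the orchid Phalaenopsis 'Edessa', six to ten weeks in a growth room at 50 rather than 200 µmol photons m⁻² s⁻¹ can leave estimated connectivity roughly 1.5 times as high. The likely reason is that low light increases excitation sharing, which flattens the early rise and makes the standard equations underestimate fluxes more in those plants. Leaf optics or a different mix of PSII types could also change the curvature, so it isn't established that corrected fluxes are more accurate.

Whichever cause is right, calculate the fluxes both ways. This needs no extra measurements and shows which conclusions depend on the model. From each dark-adapted trace, take the fluorescence at 50, 100 and 300 µs (F50, F100 and F300), at 2 ms (FJ) and at the maximum (Fm). Then calculate the curvature constant C as follows.

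First find W = (F100 − F50)/(FJ − F50) and its expected value for unconnected units, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). With VJ = (FJ − F50)/(Fm − F50), the constant is C = (WE − W)/[VJ × W × (1 − WE)]. Multiply each trace's fluxes per reaction centre by its own 1 + C, and run the same statistical tests on the corrected and uncorrected values.

Drought comparisons can change too. Six weeks without water leaves connectivity only modestly lower in this orchid's young leaves, yet correction can reveal increased dissipation. Old, wilted leaves can give estimates several times lower than young, watered ones, though that could reflect age as well as wilting. How far the light effect extends to other plants, field light or other fluorometer settings isn't established, so check your own traces before assuming they are unaffected.

Compare 1 + C between your groups, using leaves of the same age. If it is similar and both sets of tests agree, you can keep the standard comparison. Otherwise, report both versions, rely on the conclusions that hold in both, and flag any that change as dependent on the connectivity model.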